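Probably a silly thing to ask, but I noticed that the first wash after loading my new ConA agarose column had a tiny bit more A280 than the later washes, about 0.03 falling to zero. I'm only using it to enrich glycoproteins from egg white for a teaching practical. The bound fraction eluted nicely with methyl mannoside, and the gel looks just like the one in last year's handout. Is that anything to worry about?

No, that's perfectly normal. The first wash carries out the last of the unbound protein left between the beads, and egg white has plenty that doesn't bind ConA, such as lysozyme. A new column can also shed a trace of loosely held lectin. An A280 of 0.03 that falls to zero is just what good washing looks like, and with a clean elution and a gel matching last year's, you can run the practical as it is.

To keep the column working well between classes:

1. Wash out the methyl mannoside with about ten column volumes of binding buffer before reloading, since leftover sugar competes with the sample.
2. Keep calcium and manganese available, as ConA needs both. A usual buffer is 20 mM Tris, pH 7.4, with 0.5 M NaCl and 1 mM each of calcium and manganese chloride. Avoid EDTA, which strips the metals, and phosphate, which precipitates them.
3. Store it at 4 °C in the supplier's recommended buffer with preservative, and don't let it dry out or freeze.

It also helps to spin or filter the diluted egg white before the students load it, because stringy ovomucin clogs columns easily. Your wash readings would make a handy example for them of how to tell when it's time to elute.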